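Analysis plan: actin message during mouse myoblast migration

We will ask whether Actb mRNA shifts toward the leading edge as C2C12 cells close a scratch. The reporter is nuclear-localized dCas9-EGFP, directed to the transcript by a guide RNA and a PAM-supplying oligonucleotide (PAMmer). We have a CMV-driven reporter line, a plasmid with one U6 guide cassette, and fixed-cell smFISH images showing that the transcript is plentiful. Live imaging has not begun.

Labeling will be established before polarity is scored. Our present plasmid may load too little of the dCas9 to give any visible signal, so a dark leading edge would be uninterpretable.

We will therefore build mCherry-marked plasmids carrying three and six complete U6 cassettes with the same spacer, and verify their copy numbers. To cut background from surplus protein, we will move dCas9 under Tet-On control. Doxycycline, initially 1 µg/mL from 12 hours before transfection, will be titrated to leave guide-free cytoplasm dark and nuclei visible.

About 24 hours after plasmid and PAMmer delivery, we will measure roughly 100 marker-positive cells per condition:

R = (mean cytoplasmic intensity − background)/(mean nuclear intensity − background).

Because support for this design comes mainly from human U2OS cells, we will compare one, three and six copies, each with its own non-targeting control. R should climb with copy number and exceed the control. Persistently bright nucleoli will prompt adjustment of guide supply before any spacer change.

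Front-to-rear comparisons will proceed only if labeling colocalizes with smFISH and leaves Actb RNA and protein levels unchanged.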